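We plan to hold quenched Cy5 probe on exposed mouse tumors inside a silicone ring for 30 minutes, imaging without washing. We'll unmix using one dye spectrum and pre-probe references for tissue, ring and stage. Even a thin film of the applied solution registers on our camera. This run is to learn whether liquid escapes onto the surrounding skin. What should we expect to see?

You might worry about the silicone glowing, but you have a reference for it. Your plan also leaves two forms of one reagent contributing to a single channel. That misleads when light from one is taken as evidence of the other. Intact probe still emits, sometimes with a shifted spectrum, and inflates estimates of activation. Measuring activity therefore calls for separate, autofluorescence-subtracted references from freshly treated skin and fully activated tumor.

Your question, however, is where the liquid goes, and either form outside the ring means that probe has escaped. Expect dye confined within a good seal, and a streak or spreading patch beside a bad one. Keep your single dye spectrum and compare the surrounding skin with its pre-probe image.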